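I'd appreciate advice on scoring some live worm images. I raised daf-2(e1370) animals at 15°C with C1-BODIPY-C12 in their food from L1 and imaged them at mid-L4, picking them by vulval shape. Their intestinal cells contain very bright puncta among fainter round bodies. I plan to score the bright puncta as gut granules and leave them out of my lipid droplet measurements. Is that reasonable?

Yes, go ahead. Excluding bright objects causes trouble in newly formed daf-2 dauers, where most of the strongly labelled structures are lipid droplets. Your animals grew at 15°C and reached mid-L4, so they are late non-dauer larvae. At that stage the usual interpretation applies: the fed dye labels gut granules intensely and droplets weakly. Carrying the daf-2 allele is no reason to read them as dauers.

Outline the same intestinal region in each worm and subtract the background. Use a few representative images to choose an intensity cutoff that captures the bright puncta, and score those as gut granules. Mask them with a small margin so that their glow does not inflate neighbouring objects. Then segment the fainter round bodies and record their number and diameter.

Keep the acquisition settings and cutoffs constant across groups, and inspect the overlays to make sure that dim droplets are being separated from the background. Summarise the measurements per animal, and state the stage, temperature and exclusion rule in your methods.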